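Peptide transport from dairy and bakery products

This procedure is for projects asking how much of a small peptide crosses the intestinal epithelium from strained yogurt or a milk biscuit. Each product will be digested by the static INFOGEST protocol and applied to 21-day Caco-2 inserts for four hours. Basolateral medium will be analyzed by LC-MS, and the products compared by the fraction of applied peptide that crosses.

The usual preparation, 10 kDa filtration and 1:10 dilution, lowers transepithelial electrical resistance (TEER) within 2–4 hours. MTT viability generally stays acceptable, so leaked peptide could be scored as absorbed. Our default is therefore 3 kDa, with TEER monitoring.

1. Run a water digest in parallel. Its failure points to the digestive fluids, while a food-only failure points to the product.
2. Remove solids at 4,500 × g for 10 minutes at 4°C to limit clogging.
3. Ultrafilter at 3 kDa, using 4,000 × g for 60 minutes at 4°C, to protect the barrier. Quantify the peptide before and after, since recovery isn't established and larger peptides may be lost.
4. Filter at 0.22 µm for sterility and dilute 1:10 in serum-free, phenol red-free DMEM. Avoid 1:5, at which biscuit digests fail.
5. Read TEER at zero, two and four hours to catch temporary leaks, then perform MTT. Include identically washed medium-only wells, and fix handling first if their resistance plunges.
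6. Express each later reading as a fraction of that well's baseline, then divide by the matching control fraction to allow for handling. Both values and viability must reach the conventional 80% of control.

Is this sure to work? No. It works for yogurt and biscuit digests on monolayers starting at 1,000–2,000 Ω·cm², but outcomes differ among laboratories. Canned mackerel fails at two hours despite passing at four. Performance is not established for longer exposures, mucus co-cultures, or very fatty or polyphenol-rich foods.

Qualify each new product by dividing its digest and the water digest between 10 and 3 kDa filters. Test replicate wells at 1:10 using steps 5 and 6. Retain 10 kDa if it passes, use 3 kDa if it alone passes, and dilute further and retest if neither does. Begin transport work once the product passes with enough peptide recovered.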